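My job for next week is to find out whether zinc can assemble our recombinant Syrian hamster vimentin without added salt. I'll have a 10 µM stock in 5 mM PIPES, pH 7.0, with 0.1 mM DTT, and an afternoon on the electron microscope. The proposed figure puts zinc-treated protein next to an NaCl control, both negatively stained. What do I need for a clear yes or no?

I should assemble the zinc sample directly on a glass slide and look at it unwashed under the light microscope. With zinc, this protein associates reversibly and makes long, thick fibres on glass, but fixed, stained grids show only sparse, mixed material. The proposed figure would tempt me into a false no.

So I'll pipette 5 µL of stock onto the slide, stir in 5 µL of 5 mM ZnCl2 with the tip and lower a coverslip. After 15 minutes at room temperature, I'll take differential interference contrast images. They won't resolve internal packing, so my legend will just say "fibres".

I also want evidence from solution. Another aliquot gets 500 µM ZnCl2 for an hour, followed by 30 minutes at 100,000 g and 4 °C. Running pellet and supernatant on a gel, next to those from untreated protein, will show association whatever its shape.

The EM afternoon goes to the NaCl control. My zinc answer will come from the slide images and the gel.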